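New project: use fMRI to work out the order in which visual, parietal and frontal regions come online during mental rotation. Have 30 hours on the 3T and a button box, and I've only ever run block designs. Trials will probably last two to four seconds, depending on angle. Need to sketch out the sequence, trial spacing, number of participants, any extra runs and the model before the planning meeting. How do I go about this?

Build the study around how each region's response changes with rotation time. Raw BOLD latency won't give you the order, because local hemodynamic response timing differs between regions by a second or more. Primary cortex tends to respond earlier than association cortex, so even simultaneous activity could look like a visual to frontal sequence. You can, however, separate regions locked to stimulus onset, those active throughout rotation and those locked to the response.

1. Budget for 20 participants at 75 minutes each, leaving five hours for pilots and failures. Pilot the task outside the scanner first.
2. Use whole-brain multiband gradient-echo EPI with a TR of about 0.8 s, TE of 30 ms, 2.5 mm voxels and multiband factor around 6. Add a T1 and reversed phase-encoding scans.
3. Present same or mirrored shape pairs at 0, 50, 100 and 150 degrees, in random order, and record reaction times. Train people beforehand so their speed is stable.
4. Jitter the fixation gaps from 4 to 12 s, averaging about 7. Six runs of seven minutes then give roughly 240 trials, or 60 per angle.
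5. Add a five-minute run of brief checkerboards with cued presses to measure visual and motor response shapes. A five-minute breath-hold run helps reveal vascular delays elsewhere, although it is only an approximate correction. If time allows, add a resting run and map each voxel's lag against the gray matter mean. These lags most likely reflect local response timing too, but that may not hold everywhere, so check them against your checkerboard latencies before subtracting them from regional onsets.
6. Model each trial with an onset impulse, a boxcar lasting the reaction time and a response impulse, with errors modelled separately. These regressors are correlated, so simulate the design using pilot reaction times to check that you can recover them.
7. Estimate finite impulse response curves by reaction time bin in independently defined regions. A fixed onset with growing width suggests involvement throughout rotation, while an onset that shifts with reaction time suggests a later stage. Compare these slopes across regions, since fixed vascular delays drop out.

If the stages won't separate in simulation, delay the second shape by a jittered 2 to 6 s and add some trials showing only the first. If the meeting wants ordering within a few hundred milliseconds, propose EEG or MEG, with fMRI supplying the locations.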